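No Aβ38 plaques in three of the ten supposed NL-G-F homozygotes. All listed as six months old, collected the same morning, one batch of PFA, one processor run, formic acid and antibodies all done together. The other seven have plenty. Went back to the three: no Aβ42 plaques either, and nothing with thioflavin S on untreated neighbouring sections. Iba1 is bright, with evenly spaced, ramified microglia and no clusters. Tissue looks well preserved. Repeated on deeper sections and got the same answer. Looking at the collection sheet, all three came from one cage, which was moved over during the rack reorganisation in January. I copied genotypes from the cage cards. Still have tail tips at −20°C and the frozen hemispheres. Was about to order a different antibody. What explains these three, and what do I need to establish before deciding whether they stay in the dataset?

Those three are most likely not NL-G-F homozygotes, and the cage or its card was probably mixed up in January. Don't order another antibody. Homozygotes have abundant plaques by six months, your seven positives show that the staining works, and negative thioflavin S with undisturbed microglia independently indicates that the plaques really are absent.

Wild types would fit, as would NL-F mice if you keep them, since they have few or no plaques at this age. NL-G-F heterozygotes are possible, though I'd expect at least a few deposits. The other possibility is the right genotype at the wrong age, but they would have to be around two months old or younger.

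Genotype the tail tips from all ten, with known wild-type, heterozygous and homozygous controls and a water blank. Test both knock-in zygosity and the Arctic mutation, by allele-specific assay or sequencing, because a generic knock-in PCR may not distinguish NL-F from NL-G-F. Meanwhile, check ear marks, sex, any recorded weights, birth dates and parents against the colony and transfer records. Ask the facility to check the other cages moved then, as your real homozygotes may still be on the rack under another card, possibly being used for breeding.

If they come back homozygous and the ages hold, genotype a piece of each frozen hemisphere and, if necessary, a paraffin curl to exclude a sample swap. Then measure guanidine or formic acid extractable Aβ42 by ELISA alongside a few positives, using a kit that recognises Arctic Aβ. Keep the hemispheres frozen until then.

Hold the three as identity unconfirmed for now. Exclude them from this group if genotype or age is wrong, or identity cannot be established, apply the same rule to all ten, and report why. Lack of plaques alone isn't grounds for exclusion, so if everything checks out they stay, with the analysis shown with and without them.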